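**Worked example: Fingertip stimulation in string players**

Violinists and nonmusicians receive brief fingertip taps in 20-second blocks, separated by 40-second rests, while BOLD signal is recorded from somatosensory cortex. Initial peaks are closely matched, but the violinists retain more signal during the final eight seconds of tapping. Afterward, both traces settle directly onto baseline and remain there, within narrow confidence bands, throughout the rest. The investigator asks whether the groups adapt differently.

A falling block response can mimic adaptation when each stimulus leaves an undershoot that subtracts from its successors. Such accumulation reveals itself as a trough after stimulation ends. Here, the rests are long and precisely measured, and neither group shows a trough, so unequal undershoots cannot reasonably explain the gap.

The ordinary analysis therefore applies. For each person, subtract the mean signal at 4–6 seconds from that at 12–20 seconds, and compare groups with a confidence interval. A reliably smaller decline in violinists supports weaker adaptation of their BOLD response.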